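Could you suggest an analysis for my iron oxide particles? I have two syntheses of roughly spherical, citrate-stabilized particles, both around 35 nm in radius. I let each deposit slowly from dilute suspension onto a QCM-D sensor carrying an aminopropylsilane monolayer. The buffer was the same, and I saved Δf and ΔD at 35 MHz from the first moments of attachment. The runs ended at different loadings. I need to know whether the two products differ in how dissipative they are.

Use ordinary linear extrapolation. It would mislead if long linkers held your particles off the surface, because ΔD would then grow as about |Δf|^0.85, leaving no stable intercept. An aminopropylsilane monolayer is only around a nanometer thick, so your particles count as directly adsorbed.

Set both baselines to zero just before deposition. Graph ΔD/|Δf| versus |Δf| and fit a line through the early, clearly resolved points, keeping under roughly 5% coverage to avoid crowding. Read its value at zero, then judge the difference between syntheses against the scatter of repeat runs.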